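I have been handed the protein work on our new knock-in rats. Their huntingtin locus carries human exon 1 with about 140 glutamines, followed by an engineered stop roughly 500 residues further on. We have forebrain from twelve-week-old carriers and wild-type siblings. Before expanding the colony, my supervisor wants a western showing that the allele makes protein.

Most people would reach for 1C2, but it can miss endogenous exon 1-sized huntingtin despite the repeat, and even our longer allele may show only that species. I'll use mEM48, starting at 1:50, to see soluble protein and aggregates. I'll transfer everything, stacking region included, to nitrocellulose, because PVDF can lose the fragment. I expect roughly 50 kDa on a Tris-glycine gradient but possibly 100 on Tris-acetate, so I need a repeat-matched exon 1 control beside wild type. This is mouse-based advice with mixed results elsewhere, so I'll first compare antibodies and membranes on rat lysate.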